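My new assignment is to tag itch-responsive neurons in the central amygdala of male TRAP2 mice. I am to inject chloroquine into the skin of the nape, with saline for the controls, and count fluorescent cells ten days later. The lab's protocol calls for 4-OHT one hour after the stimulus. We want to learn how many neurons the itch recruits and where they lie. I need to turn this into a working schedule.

I can't deliver chloroquine without also handling and injecting the mouse, and any cells tagged by that experience will stay tagged. In male TRAP1 mice, hind paw saline raises central amygdala labeling with a two-hour delay, and probably with one hour too. At five hours it is near baseline, while formalin labeling remains high. So catching peak Fos is not enough reason to accept our protocol.

My line, site and stimulus all differ, and chloroquine's signal might fade before five hours. I will choose the delay by contrast over saline, with a few mice in each of five groups: saline at one hour, chloroquine at one hour, saline at five hours, chloroquine at five hours, and 4-OHT alone as the baseline. Handling and 4-OHT preparation will be consistent, and I will compare counts per mouse.

If saline is already at baseline at one hour and chloroquine exceeds it, I will keep our protocol. If only five hours passes both tests, I will switch. If saline is elevated at both, I will review how I inject or try a longer wait.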